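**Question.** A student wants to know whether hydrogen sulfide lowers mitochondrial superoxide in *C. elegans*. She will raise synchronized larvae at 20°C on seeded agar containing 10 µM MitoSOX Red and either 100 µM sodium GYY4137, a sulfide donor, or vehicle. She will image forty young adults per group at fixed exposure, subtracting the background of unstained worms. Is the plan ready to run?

**Model answer.** The treatment has access to the means of measurement as well as to the animal. Whenever a treatment disturbs a step that produces the reading, the biology will seem to have changed. Malaria screens illustrate this: damaged parasites score as dead only once cleared from liver cells, and toxic drug doses can look ineffective, possibly because they disable that clearance.

Here the required step is delivery of working dye. If the donor interrupts it, dim worms will be mistaken for worms with little superoxide.

The plan is therefore not ready. At these concentrations, GYY4137 can quench MitoSOX on the plate, although the evidence is qualitative and the chemistry unknown. She should first compare dye with and without donor on worm-free plates and in buffer with a superoxide source. She should then pilot treating without dye, washing three times in M9, and staining both groups on identical donor-free plates containing 10 µM MitoSOX.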